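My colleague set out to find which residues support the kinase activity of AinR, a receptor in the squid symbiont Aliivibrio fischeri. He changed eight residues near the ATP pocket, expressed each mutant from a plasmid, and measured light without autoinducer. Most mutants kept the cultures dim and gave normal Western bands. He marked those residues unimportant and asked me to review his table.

Comparing light with wild type is the natural first move, but a severely weakened kinase can still repress fully. Normal bands and additional cultures cannot exclude that, so those entries are unresolved. He should purify the dim variants and measure autophosphorylation with [γ-32P]ATP at least three times. Because AinR has its own receiver domain, its accepting aspartate should become alanine in every construct, including the reference. He should then divide each initial labeling rate per protein by the reference rate. A clear reduction makes the residue important, however dim the culture.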